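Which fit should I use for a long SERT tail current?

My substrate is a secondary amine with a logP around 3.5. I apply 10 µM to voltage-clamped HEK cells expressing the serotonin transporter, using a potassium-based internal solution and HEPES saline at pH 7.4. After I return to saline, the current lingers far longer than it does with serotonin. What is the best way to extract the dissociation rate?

Most people would fit an exponential and call its rate koff. However, amines like yours soak into the cell as free base and drift back out, repeatedly activating the transporter.

Start over in MES saline at pH 5.5, leaving the pipette at pH 7.2. Make sure serotonin's Km is still about 1 µM, and measure yours using 5-second pulses at −60 mV.

Don't trust a long tail even then, because enough amine may still enter to cause rebinding. Pulse at five to ten times Km, then move straight to 100 µM cocaine, also at pH 5.5, in under 100 ms. Fit that decay with one exponential and repeat for serotonin.

The two may now be indistinguishable at roughly 3 s⁻¹. That is the transporter's potassium-dependent return rate, so neither koff is resolved. Only a tail that survives blockade argues for slow release or a slow conformational step.

Reports from other labs are mixed, so compare washes with and without blocker yourself. Also try tenfold more substrate, where further slowing suggests residual entry.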